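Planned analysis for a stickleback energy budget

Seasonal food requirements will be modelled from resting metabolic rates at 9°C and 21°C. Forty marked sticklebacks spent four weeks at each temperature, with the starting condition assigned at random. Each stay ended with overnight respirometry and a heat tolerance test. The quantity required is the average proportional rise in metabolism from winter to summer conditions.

We will first compare the two sequences at each temperature, using mass-adjusted log metabolic rate and confidence intervals. Prior warmth and heat testing may depress metabolism a month into the cold, while prior cold appears harmless to warm readings. Randomizing the sequence would then leave about half the inflation in the estimated rise. This is uncertain outside killifish, hence the check.

If the sequences differ only at 9°C, we will calculate log2(warm/cold) from first-period group means. Any follow-up will start cold or extend the cold stay after warmth to six to eight weeks.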